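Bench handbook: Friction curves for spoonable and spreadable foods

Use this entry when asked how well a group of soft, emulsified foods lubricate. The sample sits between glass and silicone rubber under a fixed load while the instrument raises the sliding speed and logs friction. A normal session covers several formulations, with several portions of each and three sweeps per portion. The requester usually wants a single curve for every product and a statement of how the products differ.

Each successive curve is recorded on material that the previous sweep has already rubbed. That rubbing seems to join fat droplets into a lasting film, reducing friction by an amount that varies with the recipe. Pooling sweeps, or keeping only the later ones, can thus make different foods look alike.

1. Start every replicate with a new portion, rested for a fixed time and given no running-in, so that it begins intact.
2. Report the mean of the first sweeps, with its standard deviation, as the product's Stribeck curve. This step matters most, because these sweeps are the least altered.
3. View each raw first sweep, since smoothing can hide a dip that may mark the start of breakdown.
4. Average sweep two and sweep three separately to show shear stability. Quantify it per portion as 1 − (third peak friction/first peak friction), because no universal correction exists.
5. Run a stable Newtonian oil on fresh rubber to detect surface effects. If it drifts similarly, condition and clean the surfaces before use.
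6. Compare droplets microscopically before and after testing, because the evidence for coalescence is indirect and comes chiefly from model spreads.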